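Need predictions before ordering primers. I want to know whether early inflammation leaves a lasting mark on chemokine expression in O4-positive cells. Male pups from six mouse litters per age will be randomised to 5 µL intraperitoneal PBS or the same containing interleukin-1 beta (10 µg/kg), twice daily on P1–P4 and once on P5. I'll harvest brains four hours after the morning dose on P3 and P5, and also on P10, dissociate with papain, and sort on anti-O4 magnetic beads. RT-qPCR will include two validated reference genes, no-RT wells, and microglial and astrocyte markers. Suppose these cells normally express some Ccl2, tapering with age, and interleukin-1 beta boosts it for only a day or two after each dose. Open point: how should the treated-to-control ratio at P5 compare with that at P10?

The Ccl2 message starts in the pup, where handling and injections could raise it slightly. Both groups receive the same injections, though, so stress would have to nearly saturate expression to hide the cytokine response. That is unlikely with 5 µL of PBS.

During warm papain digestion, some of this short-lived transcript will decay and some may be newly induced. Matched processing could compress the ratio, but should not reverse the age pattern. At the beads, a few microglia or astrocytes rich in Ccl2 could accompany your cells and inflate the P5 signal. Your lineage markers address this, and it matters mainly if they rise alongside Ccl2 in treated fractions.

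On your assumptions, the treated-to-control ratio should be clearly above one at P5, four hours after the last dose, and back near one at P10, five days after it. P3 should also be elevated. The developmental decline cancels because each ratio uses age-matched controls, although P10 will be noisier if expression approaches the detection limit. Go ahead with the primers. A ratio still clearly raised at P10 in clean fractions would suggest a more lasting effect than you have supposed.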